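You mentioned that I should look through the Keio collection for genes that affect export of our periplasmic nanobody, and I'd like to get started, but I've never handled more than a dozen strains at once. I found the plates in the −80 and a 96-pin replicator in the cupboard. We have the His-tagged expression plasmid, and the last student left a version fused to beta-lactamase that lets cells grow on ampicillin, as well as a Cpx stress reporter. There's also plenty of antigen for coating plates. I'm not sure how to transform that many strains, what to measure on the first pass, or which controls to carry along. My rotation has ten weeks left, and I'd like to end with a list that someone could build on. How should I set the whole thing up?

I would transform the beta-lactamase fusion in 96-well format, screen ampicillin resistance, and confirm hits by antigen ELISA. Resistance cheaply reports export, while ELISA measures functional nanobody. Save Cpx for characterising hits.

1. In weeks 1–2, check that the plasmid has a marker other than kanamycin or ampicillin and a non-T7 promoter, since Keio strains lack T7 polymerase. Titrate ampicillin and inducer in the parent, BW25113, and pilot one plate. Make working library copies, sterilising and cooling pins between plates.
2. In weeks 3–5, transform one copy of the roughly 4,000 mutants. Pellet early-log cultures, resuspend in one-tenth volume of cold TSS transformation buffer with about 50 ng plasmid, chill for 30 minutes, recover for an hour, and select on the backbone marker.
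3. In weeks 6–7, pin duplicates onto inducing agar with no ampicillin and doses below and above the parent's limit. Photograph and normalise to untreated growth. Include parent, empty vector, blanks and ideally a fusion lacking its signal peptide.
4. In weeks 8–10, transform the best 30–50 mutants with the His-tagged plasmid. Compare periplasmic ELISA with total expression by anti-His blot, and verify deletions by PCR.

Envelope mutants can be intrinsically ampicillin-sensitive, so counterscreen hits with ordinary beta-lactamase. If the pilot struggles, pick about 200 secretion, folding and protease genes and go straight to ELISA.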